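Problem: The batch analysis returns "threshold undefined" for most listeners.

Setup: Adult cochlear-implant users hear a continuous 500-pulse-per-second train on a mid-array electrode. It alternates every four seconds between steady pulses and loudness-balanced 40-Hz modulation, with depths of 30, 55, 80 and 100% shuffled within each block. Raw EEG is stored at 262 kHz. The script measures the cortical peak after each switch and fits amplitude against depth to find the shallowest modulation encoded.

Likely cause: In implant users, the change response usually vanishes below full depth even while modulation is encoded. Any fit then gives inflated or undefined thresholds.

Remedy: Test the 40-Hz steady-state response within the modulated stretches.

1. Select the mastoid opposite the implant, referenced to Cz. Before filtering, interpolate linearly from 100 µs before each pulse until its artifact ends, which must precede the next pulse.
2. Confirm neural origin, because leftover artifact also passes significance tests. Record five minutes each at 34, 37, 40 and 43 Hz, at full depth. The slope of unwrapped phase lag in degrees against frequency, divided by 360, should give 0.030–0.050 seconds. Report listeners near zero as unmeasurable.
3. Cut about 200 two-second segments per depth, discarding the 5% with the largest peak-to-peak amplitudes.
4. From the mean m and covariance S of the N remaining 40-Hz Fourier coefficients' real and imaginary parts, compute T² = N·mᵀS⁻¹m. Test (N−2)T²/[2(N−1)] against F(2, N−2).

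The shallowest depth with p < 0.05 is an upper bound on encoding threshold. Evidence comes only from apical stimulation, so check that random halves agree.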